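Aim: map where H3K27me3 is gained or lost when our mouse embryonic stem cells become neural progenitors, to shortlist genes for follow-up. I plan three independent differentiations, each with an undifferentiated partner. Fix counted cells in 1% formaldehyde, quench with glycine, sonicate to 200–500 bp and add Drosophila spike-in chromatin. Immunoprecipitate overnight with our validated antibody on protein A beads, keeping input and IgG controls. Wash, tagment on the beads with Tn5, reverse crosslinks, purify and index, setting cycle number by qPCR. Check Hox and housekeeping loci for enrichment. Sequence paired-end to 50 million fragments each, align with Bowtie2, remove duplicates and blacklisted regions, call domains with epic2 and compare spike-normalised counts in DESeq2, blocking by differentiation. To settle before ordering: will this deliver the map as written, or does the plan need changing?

The step most worth examining is tagmentation, since Tn5 prefers accessible DNA and H3K27me3 marks relatively compact chromatin. Here, however, sonication has already fragmented the chromatin and the antibody has selected the material before Tn5 arrives. The enzyme mainly adds adapters to captured fragments, so accessibility should have little influence at the scale of broad domains. Tagmenting before crosslink reversal is the right order for this method, and choosing cycles by qPCR limits overamplification.

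Normalisation could mislead if total H3K27me3 changes during differentiation, because scaling by library size would conceal a global shift. Your counted cells and Drosophila chromatin address this, with the spike added before immunoprecipitation so that it experiences the same capture and library preparation. Flies carry the same conserved modification, so the antibody should recover it. Differences in cell-cycle distribution may alter DNA per cell somewhat, but your inputs reveal the mouse-to-fly ratio in each sample.

Broad, modest enrichment can also be missed by shallow sequencing or a narrow-peak caller. Fifty million paired-end fragments should be adequate for mouse, and epic2 is designed for such domains. Paired ends make duplicate removal more dependable, while blocking by differentiation matches how the samples are produced. Some Hox genes may lose the mark as neural cells acquire regional identity, but that would be expected biology, and the clusters should still provide useful positive controls against housekeeping loci.

Finally, progenitor cultures are rarely uniform, so changes confined to a minority of cells may be diluted. A change in the mark also need not alter transcription. Both points limit interpretation, but neither undermines a population map intended to nominate genes for follow-up.

I would go ahead and order as planned. None of these risks justifies changing the protocol, and I am fairly confident that it will deliver a useful map of substantial gains and losses, with the remaining uncertainty mostly concerning small changes at weakly marked genes.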